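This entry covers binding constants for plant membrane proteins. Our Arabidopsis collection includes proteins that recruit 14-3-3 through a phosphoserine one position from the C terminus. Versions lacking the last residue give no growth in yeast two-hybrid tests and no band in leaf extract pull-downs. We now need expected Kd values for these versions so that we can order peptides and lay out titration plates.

Entering these variants as nonbinders could overestimate Kd tenfold or more, because both screens also depend on phosphorylation, which the deletion can impair.

1. Plan around 3 to 25 times each parent's Kd, since synthesis supplies the phosphate. A truncated peptide may still outbind a functional native relative.
2. Titrate each phosphopeptide with 14-3-3 from 1 nM to 100 µM. The multiplier rests on just two related channel tails and needs checking in plants.
3. Measure phosphorylation in leaves on phosphate-affinity gels, with phosphatase-treated and serine-to-alanine controls, because peptide titrations cannot reveal that defect.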